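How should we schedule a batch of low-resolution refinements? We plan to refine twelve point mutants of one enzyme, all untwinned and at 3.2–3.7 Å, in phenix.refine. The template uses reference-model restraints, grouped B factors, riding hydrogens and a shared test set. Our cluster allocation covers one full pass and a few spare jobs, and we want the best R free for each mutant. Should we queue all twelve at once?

Twinning is the usual fear with a batch like this, but your crystals are untwinned.

The scheduling risk lies in copying into every job an option that is presumed harmless because it adds nothing to be fitted. Such options still affect the minimisation. If one carries a cost, all the jobs may pay it, and comparing them with each other won't reveal it.

Your template's riding hydrogens are such an option. In a different program, REFMAC5, they usually worsen R free by about half a point at resolutions worse than 3 Å. Because the cause is unknown, I can't say that phenix.refine does likewise, and hydrogens may well help your clashscores. Still, you could spend the allocation on twelve slightly inferior fits.

Run the spare jobs first. Take two or three mutants spanning your resolution range, and refine each with and without hydrogens, holding starting coordinates, test reflections and other settings constant. A real penalty should appear as a consistently higher R free with hydrogens. If it does, omit them from the batch unless the relief of clashes is worth the price. If it doesn't, queue the template unchanged.

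Should you move the batch to REFMAC5, start with MAKE HYDROGEN NO and automatic X-ray weighting, and book two consecutive jobs per mutant: 40 cycles with homologue restraints, then 20 with jelly-body restraints instead.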